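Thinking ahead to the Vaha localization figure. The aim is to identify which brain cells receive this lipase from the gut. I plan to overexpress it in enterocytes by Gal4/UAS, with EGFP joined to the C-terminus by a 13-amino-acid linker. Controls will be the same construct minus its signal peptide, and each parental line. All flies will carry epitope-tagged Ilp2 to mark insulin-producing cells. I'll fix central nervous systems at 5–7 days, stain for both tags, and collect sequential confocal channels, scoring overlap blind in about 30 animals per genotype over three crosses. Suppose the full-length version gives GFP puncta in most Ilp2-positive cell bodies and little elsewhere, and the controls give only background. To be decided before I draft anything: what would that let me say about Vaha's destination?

Could excess protein or the EGFP tag create this destination? Overflow would be expected to label the brain surface or many cell types, and EGFP has no known affinity for insulin-producing cells. Selective puncta in one small neuronal cluster across three crosses fit neither explanation well. The blank signal-peptide deletion shows that the signal depends on secretion and argues against the driver expressing in those neurons. The parental lines cover leak and antibody background, while sequential imaging limits bleed-through from Ilp2.

I could say that Vaha secreted from enterocytes reaches the brain and accumulates preferentially in the insulin-producing cells, as shown with a GFP-tagged transgene.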